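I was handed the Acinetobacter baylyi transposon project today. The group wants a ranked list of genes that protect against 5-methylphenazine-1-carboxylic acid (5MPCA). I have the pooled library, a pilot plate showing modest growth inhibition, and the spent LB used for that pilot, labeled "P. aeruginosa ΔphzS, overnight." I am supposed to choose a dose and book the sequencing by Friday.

My gene list will describe whatever is in that bottle, and it may not be 5MPCA. Knocking out phzS ought to trap the intermediate, yet these supernatants can hold hardly any. I could end up mapping defenses against unrelated Pseudomonas secretions. Findings aren't uniform across labs, so I'll first run positive-mode LC-MS and look for m/z 239.0815 within 10 ppm.

If little is there, I need E. coli K-12 expressing phzA-G, phzM and frameshifted phzS constitutively from a medium-copy plasmid. I'll put the frameshift at nucleotide 998, because I can't assume a full deletion works. Then I'll sequence the plasmid and retransform it.

Production means shaking overnight in LB at 30 °C. Dropping selection costs yield, so I'll keep it provided my library tolerates the drug. I'll spin, filter and verify the new material too.

Dithiothreitol goes in last, at 5 mM, to raise activity. My empty-vector, phzA-G-only and intact-pathway controls need identical reductant and antibiotic, and I should titrate dithiothreitol by itself.

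Sequencing can wait until I've repeated the pilot with good aeration, halving down from neat filtrate. Even then, my hits will concern 5MPCA plus its spontaneous red derivatives.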